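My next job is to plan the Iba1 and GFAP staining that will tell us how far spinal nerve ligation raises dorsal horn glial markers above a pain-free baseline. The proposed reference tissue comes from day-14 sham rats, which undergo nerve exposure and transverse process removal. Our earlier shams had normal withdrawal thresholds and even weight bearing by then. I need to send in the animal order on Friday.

Those shams could still be hyperalgesic, since neither test probes strong forces. That might shrink my glial contrast, although such masking is unproven. I will order age-matched naive rats for behavior and tissue. Before surgery and on day 14, I will grade responses from 0 (none) to 4 (licking or biting) up to 100 g, then integrate the mean score's excess over 1.2 from each paw's preoperative threshold upward. If operated-side area grows more in shams than in naives, shams are only surgical controls. Findings vary between labs, so our own comparison must decide.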